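When a measurement responds to two things, a difference in the neglected one is easily reported as a difference in the other.

In super-resolution microscopy, a scarce membrane protein shows up as faint, scattered dots. That noise probably weakens its correlation with a membrane marker. A cell making more of the protein can then seem to place it more faithfully on the membrane.

In lung cultures grown in air, the film of liquid over the cells varies between lines. Nanoparticles possibly take longer to cross a deep film, so the cells get blamed for the delay. Abundance and depth each offer a rival explanation for the score.

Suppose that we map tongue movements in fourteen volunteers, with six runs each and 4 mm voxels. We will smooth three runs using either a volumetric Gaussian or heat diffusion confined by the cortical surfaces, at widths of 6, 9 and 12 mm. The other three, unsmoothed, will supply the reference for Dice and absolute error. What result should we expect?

These methods also differ in something unlisted that can sway their scores, namely how many voxels they combine. Like protein abundance or film depth, it varies along with the groups being compared. Coarse cortex offers few connected neighbours, so confined diffusion smooths less at every shared width. Expect it to look better, although both methods may lose to untouched data. How much of its lead is anatomical cannot be predicted, so compare at equal averaging as follows.

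1. Score the test runs without smoothing.
2. Run unit-variance white noise through each method on each volunteer's grid, including any resampling.
3. Across realisations, calculate N = 1/output variance for each grey matter voxel.
4. Add narrower Gaussians matching the constrained method's median N. Check residual variance in real data, since spatially correlated noise makes the match approximate.
5. Plot both scores against N, and claim an anatomical benefit only where the constrained method leads at matched N.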